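A Dictyostelium kinase can occupy the centrosome for just minutes of an eight-hour cycle. Overexpress a tagged copy, however, and it seems to stay throughout. Tagging the native gene reveals the brief visit that abundance had obscured.

Likewise, a fluorescent reporter built to be degraded unless an RNA shields it lights up regardless when human cells make too much, probably because destruction cannot keep pace. Both excesses mask behaviour visible at lower levels.

Exercise.

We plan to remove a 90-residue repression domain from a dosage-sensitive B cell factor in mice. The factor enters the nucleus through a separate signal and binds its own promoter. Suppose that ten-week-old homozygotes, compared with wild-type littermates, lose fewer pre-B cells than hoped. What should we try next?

Solution. The deletion may change quantity as well as quality. The mutant factor corresponds to the overproduced kinase or reporter, and its weakness is what gets masked. Unlike them, it needs no added promoter: such deletions can double or triple protein, probably through failed self-repression. Dismissing the domain would be premature.

Cross deletion heterozygotes with null heterozygotes, ideally from the project's first day. Measure protein in stage-matched cells using an antibody against a retained region, and take whichever of deletion-over-null and homozygote is nearer normal for the main comparison. If compensation is occurring, deletion-over-null mice should show less protein and a worse defect, while null heterozygotes stay nearly normal.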